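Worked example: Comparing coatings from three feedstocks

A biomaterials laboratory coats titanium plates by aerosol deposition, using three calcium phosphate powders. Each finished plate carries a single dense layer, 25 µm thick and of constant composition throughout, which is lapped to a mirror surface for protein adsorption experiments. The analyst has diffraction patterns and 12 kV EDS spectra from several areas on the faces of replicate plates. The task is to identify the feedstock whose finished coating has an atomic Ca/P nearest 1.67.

Routine EDS quantification assumes that the specimen is flat and has one composition throughout the volume sampled. Calcium phosphate coatings sometimes violate both assumptions. Those formed by anodizing often have a rugged outer layer over a titania-rich one, and spectra taken from above can misrank them. Such coatings call for line scans on polished cross-sections.

The lapped plates satisfy both assumptions. Their surfaces are flat, and the sampling depth in dense apatite, about 1–1.5 µm at this voltage, lies well inside a uniform 25 µm layer. The analyst therefore uses the spectra already collected.

For each plate, the calculation is Ca/P = mean calcium atomic percent ÷ mean phosphorus atomic percent. Atomic percentages are essential, because the target of 1.67 counts atoms. The plate ratios are averaged by feedstock and reported with their standard deviation, and the feedstocks are ordered by distance from the target.

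Composition alone does not identify a phase. Carbonated apatite can exceed 1.67 and mixtures can match it, so the analyst consults the diffraction patterns before calling any coating hydroxyapatite.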